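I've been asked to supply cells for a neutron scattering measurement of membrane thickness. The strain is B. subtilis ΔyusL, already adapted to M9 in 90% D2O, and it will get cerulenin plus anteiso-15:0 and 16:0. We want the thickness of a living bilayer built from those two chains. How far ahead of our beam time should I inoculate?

My starter is used to heavy water, but not to living on supplied fatty acids. Dilution suggests two 1:20 passages, yet losing the native chains and adapting reportedly takes five to eight, so stopping early could put the wrong membrane in the beam. I need GC/MS and a regrowth time at every passage, plus an unfed cerulenin flask whose failure to grow confirms inhibition. I'll start early enough for eight passages and harvest when unsupplied chains are within our tolerance and regrowth is steady.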